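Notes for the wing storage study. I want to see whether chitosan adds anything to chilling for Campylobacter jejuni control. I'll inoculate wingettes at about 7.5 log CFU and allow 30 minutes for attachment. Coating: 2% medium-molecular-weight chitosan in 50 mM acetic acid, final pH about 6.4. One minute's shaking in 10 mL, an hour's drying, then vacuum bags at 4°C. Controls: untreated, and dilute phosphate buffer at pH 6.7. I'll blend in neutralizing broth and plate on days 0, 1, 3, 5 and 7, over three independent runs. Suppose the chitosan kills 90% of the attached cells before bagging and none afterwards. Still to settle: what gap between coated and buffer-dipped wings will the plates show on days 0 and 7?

The gap depends on whether anything besides the initial kill separates the two groups. Campylobacter jejuni cannot grow at 4°C, so survivors cannot refill the population. Both groups should decline slowly, and equal proportional losses preserve a difference on the log scale. Starting from 7.5 log CFU, you should also stay well above the counting limit, even after losses from dipping and a week's storage.

Your buffer control lacks acetic acid, so I considered whether the solvent could contribute its own kill. The undissociated acid is the main antibacterial form, and at pH 6.4 it makes up only about 2% of the total, or roughly 1 mM. That is very unlikely to produce a reduction approaching one log during this treatment, particularly on meat that buffers it.

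Chitosan carried into the homogenate could also keep killing or clump cells, exaggerating the gap. However, blending in neutralizing broth with plenty of chicken protein, followed by the large dilutions these counts require, should make that small beside a tenfold effect.

Expect the coated wings to be about 1 log CFU below the buffer-dipped wings on day 0, and still about 1 log below on day 7. For illustration, counts of 7.0 and 6.0 might become 6.5 and 5.5. Those parallel curves would mean that chitosan adds a one-time reduction that persists through chilling, without accelerating death in storage. The gap against untreated wings may be somewhat larger because dipping itself removes cells.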